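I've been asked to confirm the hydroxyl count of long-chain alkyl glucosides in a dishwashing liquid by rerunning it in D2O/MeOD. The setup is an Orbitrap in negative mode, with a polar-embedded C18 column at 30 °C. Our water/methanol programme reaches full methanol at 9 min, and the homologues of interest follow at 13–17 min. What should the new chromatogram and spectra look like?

Four hydroxyls should put [M−D]⁻ 3.019 above the normal ion. I'm less sure when it will arrive, since these peaks elute at constant composition and I'm replacing the solvent. A rapid ramp tends to keep times similar between eluents, probably by overriding their differences, and an isocratic finish offers no such protection. With the mechanism unknown, I can't calculate a shift.

My glucosides have a polar head and a long apolar tail, and sit in the hold. Anionic surfactants of that description can come off another C18 phase up to about 10 min sooner in D2O/MeOD, as sharpened peaks near the gradient's end. Mine are neutral, so I only suspect that they'll follow. If they do, looking at 13–17 min alone would lose the count, or assign it to the wrong homologue.

My tentative expectation is a tighter group at about 9–12 min. I'll acquire and match from 7 min to beyond 17 min, which also covers their not moving at all. A long-chain glucoside standard in both eluents should settle the direction and size. I'll report the count only for pairs supported by accurate mass, fragments and consistent movement of the series.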